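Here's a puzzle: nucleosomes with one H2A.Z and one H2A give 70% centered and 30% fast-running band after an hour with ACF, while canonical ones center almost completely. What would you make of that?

My first guess is that the asymmetry biases where ACF leaves them. ISWI motors respond to the acidic patch, and H2A.Z has an extended patch that stimulates sliding, so a single copy could favor one direction and compete with ACF's linker length sensing. The fast band could therefore have moved, even if it runs with your starting material. One endpoint can't establish that, though.

I'd consider these explanations, in this order:

1. The fast band is an off-center product. It could be part of a biased steady state or, if assembly wasn't oriented, come mainly from one of the two orientations. Build each orientation separately by adding the second dimer to oriented hexasomes on 601 DNA, and compare them.
2. Some particles are hexasomes or otherwise defective. This is common in heterotypic preparations, and ACF handles hexasomes poorly. Compare the input and product with hexasome and free DNA markers, then titrate in the missing dimer, up to about twofold over hexasome, or repurify.
3. The reaction is unfinished. H2A.Z shouldn't slow ACF by itself, but extra free DNA or an underestimated nucleosome concentration would. Recheck both and add more enzyme.

The quickest test is a time course at 0, 1, 3, 10, 30, 60 and 120 minutes, with canonical and no-ATP controls. At 60 minutes, give half of the reaction fresh ATP and ACF in two to threefold excess over nucleosomes. A fast band that falls and then returns suggests travel through the center, while one that keeps shrinking was simply slow. If it is still growing, your 70% centered population may itself be an intermediate.

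With limiting ACF, nucleosomes with one defective patch can take overnight to days to move on from the center. One H2A.Z may not act that way, but if your two halves disagree, follow them and the controls to about 17, 48 and 90 hours before trusting a plateau.

If the fast band holds at 30% even with excess ACF, isolate both bands and remodel them again. Each regenerating the 70:30 mixture means a steady state, whereas a fast band that stays fast is a distinct population. Restriction accessibility at each end, or cross-link mapping, will then show whether it ever moved.

Include nucleosomes with two H2A.Z copies too. If both symmetric versions center fully and your mixed particles are intact, asymmetry is the convincing explanation.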